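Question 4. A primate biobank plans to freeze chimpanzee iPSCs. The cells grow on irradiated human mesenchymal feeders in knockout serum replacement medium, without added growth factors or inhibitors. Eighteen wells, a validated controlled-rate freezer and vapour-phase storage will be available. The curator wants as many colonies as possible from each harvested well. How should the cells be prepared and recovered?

Model answer. Ice damage from uneven cooling is the obvious concern, but the validated freezer takes care of the cooling rate.

What remains open is how finely to divide a fixed amount of material. Yield is the number of pieces multiplied by each one's chance of growing, so protecting each piece can lower the total. Here the customary clumps might waste potential colonies.

Human pluripotent cells on these feeders without added bFGF give more colonies when frozen as Accutase single cells than as collagenase clumps, with no ROCK inhibitor. Greater numbers and more even cryoprotectant uptake are plausible reasons. Added bFGF lowers their recovery. For chimpanzee cells, both effects are only suspicions.

The curator should therefore freeze matched wells each way, one well per vial, and thaw each into triplicate wells of fresh feeders without bFGF. At about day 12, count undifferentiated, alkaline phosphatase-positive colonies, and divide the mean by the fraction of a harvested well seeded. Bank by the better method once markers and karyotype are confirmed.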